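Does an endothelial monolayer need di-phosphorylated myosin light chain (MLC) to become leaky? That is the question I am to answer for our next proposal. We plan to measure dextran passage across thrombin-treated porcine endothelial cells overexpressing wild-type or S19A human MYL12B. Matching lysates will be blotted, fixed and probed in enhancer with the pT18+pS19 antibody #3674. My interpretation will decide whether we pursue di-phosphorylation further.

The usual analysis would treat #3674 intensity as di-phosphorylation and compare it with leakage, but that counts a phosphate that S19A does not have. The mutant is still phosphorylated at T18, which is enough for this antibody on a blot. If S19A reduced leakage while keeping its band, I could wrongly conclude that di-phosphorylation and leakage are unrelated.

The antibody's good behavior in native lysates does not protect me. There it selects the di-phosphorylated form, possibly because it chiefly recognizes pT18 while native single phosphates sit mostly on S19.

I need the phosphate count before I interpret any permeability data.

1. I will add vector and T18A/S19A cultures, and harvest all four groups at thrombin times matching the dextran measurements.
2. Each lysate will go on ordinary gels and, at 3.5 μg per lane, on two 10% polyacrylamide gels with 30 μM Phos-tag and 60 μM MnCl2.
3. I will wash the Phos-tag gels in transfer buffer for 30 minutes with 2 mM EDTA and for another 15 without it.
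4. Once transferred, the blots need 45 minutes in PBS containing 0.5% formaldehyde.
5. After blocking, I will incubate them separately with #3674 and total-MLC antibody, at 1:2,000 in Can-Get-Signal for 60–90 minutes, and develop them.
6. I will assign zero, one and two phosphates from the lowest band upward. S19A signal at the middle position that disappears in the double mutant counts as pT18 alone.
7. I will quantify each form on the total-MLC blot, using vector to identify endogenous MLC, which can still take both phosphates in mutant cultures.

I will base my recommendation on whether leakage follows the two-phosphate bands, endogenous protein included, and leave the S19A pT18 signal out of that total.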